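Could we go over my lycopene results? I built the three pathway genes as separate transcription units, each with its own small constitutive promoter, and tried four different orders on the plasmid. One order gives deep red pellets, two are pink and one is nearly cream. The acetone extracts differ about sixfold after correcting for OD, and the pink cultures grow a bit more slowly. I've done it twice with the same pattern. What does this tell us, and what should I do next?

Your units are probably not independent: changing their order changes how much of each enzyme is made. A repeatable sixfold spread is believable, and the deep red construct is a good one to carry forward.

The likeliest causes, in order, are these:

- Short promoters are sensitive to the DNA immediately upstream, which RNA polymerase also contacts and which changes with each order. In E. coli, even a different four-base assembly scar can shift expression tenfold, and each promoter responds differently.
- Transcription may run through a terminator or in from the backbone, boosting or interfering with the next unit. Strong, nonidentical terminators help.
- The cream construct may have mutated or recombined, especially if your units share repeated parts. Repeating from the same clone would reproduce that defect, so it would need rebuilding.

The slower growth of the pink cultures suggests an imbalance, since lycopene burden alone should slow the red one most. Excess enzyme or diversion of prenyl precursors could explain it, but colour alone cannot identify the limiting step.

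First, get whole-plasmid sequences for all four, then retransform and test three colonies each. Harvest at the same late time point, such as 24 and 48 hours, with identical aeration. Extract until the pellets are white and read promptly at about 474 nm, protected from light. Meanwhile, check whether colour tracks with a particular gene being first or following a particular scar or neighbour. A fluorescent reporter driven by that promoter behind each junction would test the scar's effect.

If the sequences are correct, the most useful experiment is to add an extra copy of each gene separately on a compatible plasmid, alongside an empty vector, in a pink strain and the red one. Whichever raises the yield identifies a limiting enzyme. If you have HPLC, accumulated phytoene, which is colourless and absorbs near 286 nm, points to insufficient CrtI.

If you mainly want more lycopene, keep the red order and its junctions and screen a small ribosome binding site library, or increase precursor supply with dxs and idi. Insulating everything is worthwhile mainly if you need to rearrange or reuse the units. Spacers designed to be neutral are unreliable, so in that case use the reporter to screen random 36-base spacers between scar and promoter at each promoter's worst junction. Choose a different spacer for each, matching its level in the red order, and recheck yield in the final plasmid.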